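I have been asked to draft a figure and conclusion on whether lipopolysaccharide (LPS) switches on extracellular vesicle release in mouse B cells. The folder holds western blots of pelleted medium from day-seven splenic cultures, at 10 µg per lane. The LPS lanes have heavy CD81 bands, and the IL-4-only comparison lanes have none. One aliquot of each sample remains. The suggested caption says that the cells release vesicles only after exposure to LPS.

I can't support that caption, because the stimulus changes which markers are detectable. IL-4-only vesicles generally show CD9 without dependable CD81 or CD63. LPS brings up CD81, and adding both stimuli makes CD63 strong. I'll spend the remaining aliquots on a non-reducing CD9 blot, with processed cell-free medium to account for serum CD9. That also checks this thinly documented pattern in our hands. CD9 above background in the IL-4 lanes would undercut the caption. Any claim about release rates will need separate measurements per cell, since these lanes contain equal protein.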